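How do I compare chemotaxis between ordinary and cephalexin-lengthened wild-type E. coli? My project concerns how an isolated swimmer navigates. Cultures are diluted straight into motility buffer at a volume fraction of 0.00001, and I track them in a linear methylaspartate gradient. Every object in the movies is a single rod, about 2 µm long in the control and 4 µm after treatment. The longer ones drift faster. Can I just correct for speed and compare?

That approach is fine here. Extra strain controls matter when treated cells are crowded together, because cephalexin can promote aggregation through Antigen 43 and clumps may distort the measured motion. You are following individual rods at a density where they rarely meet, and your question is about those individuals. There is no reason to build an adhesin mutant for it.

Confirm with a dye that both samples experience the same gradient. Then obtain swimming speed v₀ and mean velocity up the gradient from the tracks. If your average includes nonmotile cells, calculate drift/(motile fraction × v₀²). If you already kept only swimmers, divide by v₀² alone, so that you do not correct twice.

Compare these coefficients directly, with error bars from independent cultures. Apply the same track selection rules and image at the same distance from the walls in both groups.

Better chemotaxis in moderately elongated, isolated cells is expected, so your observation is unsurprising. Just describe it as a result for dilute swimmers.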